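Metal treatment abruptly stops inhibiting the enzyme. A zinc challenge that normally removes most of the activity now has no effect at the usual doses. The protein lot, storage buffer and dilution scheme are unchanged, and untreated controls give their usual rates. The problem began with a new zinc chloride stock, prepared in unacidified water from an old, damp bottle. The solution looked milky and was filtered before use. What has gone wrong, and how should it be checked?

Most likely, the zinc precipitated and you filtered it out. In unacidified water, zinc chloride hydrolyses to insoluble basic zinc salts, which explains the milkiness. The damp solid also contained water and probably some basic salt already, so you weighed out less soluble zinc than intended. Normal untreated rates point away from the enzyme.

Make a fresh 100 mM stock from a new bottle, dissolved in about 10 mM HCl, adding a little more acid dropwise if needed until it is clear. Zinc sulfate heptahydrate is easier to weigh and dissolve, and a commercial zinc standard solution also works.

- Run dose responses with the suspect and fresh stocks side by side, including a matched acid blank. Restored inhibition with the fresh one settles it.
- Measure zinc in the suspect filtrate with PAR or Zincon, or by ICP. Complete loss of effect implies a large shortfall, so a near-normal result means you should look further.
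- If fresh zinc also fails, check the assay pH and remake the assay buffer, looking for stray EDTA, DTT, citrate or phosphate, which bind or precipitate zinc.

Discard the suspect stock once tested, and repeat any experiments that used it. In future, clear a cloudy zinc stock with acid instead of filtering, and make working dilutions just before use, since concentrated zinc also precipitates in neutral buffer.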